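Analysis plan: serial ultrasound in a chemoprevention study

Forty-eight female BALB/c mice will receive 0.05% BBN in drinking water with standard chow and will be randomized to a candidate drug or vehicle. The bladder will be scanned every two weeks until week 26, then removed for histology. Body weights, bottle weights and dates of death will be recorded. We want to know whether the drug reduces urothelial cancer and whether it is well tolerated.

Imaging and histology must extend to the kidneys and ureters. In BALB/c females on this regimen, expect nearly nine in ten evaluable mice to have carcinoma of the renal pelvis or ureter by weeks 17 to 20, and a fifth or fewer to have bladder cancer. Bladder scans would miss most disease, and cancer deaths could be blamed on the drug.

1. Make upper tract carcinoma the primary outcome. If the question concerns bladder cancer specifically, use C57BL/6 males.

2. Move the endpoint to about week 17, and allow for losing perhaps a third of the mice early. Check weight, hunching and hematuria from the first month, since invasion can begin within two months.

3. Collect both kidneys, both entire ureters and the bladder from every mouse, including any found dead. Section the pelves and ureters even when they look normal. Tumors are often unilateral, but the opposite side also carries DNA damage, so add untreated mice as normal controls.

4. Provisionally attribute wasting and death to upper tract carcinoma. Confirm invasion on histology and normal water intake, and investigate other causes if either is lacking. Obstruction and renal failure remain unproven mechanisms.

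5. Keep both arms on one recorded chow. A purified, alanine-free diet can shift disease away from the upper tract while bladder cancer still develops, and the responsible component is unknown.

6. Report each site separately by arm. Upper tract cases, C, equal left-positive plus right-positive minus bilateral mice. With E mice examined and U unexamined deaths, report incidence as C/E, bounded by C/(E + U) and (C + U)/(E + U). State whether any drug benefit survives these bounds.

The expected rates rest on limited evidence, and the cause of early deaths is largely inferred. A pilot with our supplier and chow will check site and timing, and will be repeated if the dose or duration changes.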